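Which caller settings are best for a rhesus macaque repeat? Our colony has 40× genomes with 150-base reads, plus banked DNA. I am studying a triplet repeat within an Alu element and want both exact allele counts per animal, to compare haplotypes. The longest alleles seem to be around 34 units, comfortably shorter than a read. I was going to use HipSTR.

Use the genomes to assign SNP haplotypes, and size every animal you compare with long-read amplicons.

Spanning reads per allele are roughly (depth/2) × (read length − repeat length − both flanks)/read length. A 102-base repeat with 15-base flanks gets only two or three, and Alu sequence makes matters worse. At such a locus, standard callers can miscall most carriers of longer alleles. HipSTR often reports just the short allele, which looks like a clean homozygote, so retesting only doubtful calls is unsafe. The evidence is narrow, and macaque error rates may differ.

Amplify by long-range PCR from unique flanks and record gel sizes. Aim for about 3,000 nanopore reads through the repeat per animal, although the minimum is unknown. Use one basecalling model, then a long-read caller such as TRGT with fixed repeat boundaries. Inspect reads when calls conflict with the gel or haplotype, since PCR can stutter and favor short alleles.

Depth cannot remove basecalling bias, so check a subset by capillary fragment analysis before calling the counts exact.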